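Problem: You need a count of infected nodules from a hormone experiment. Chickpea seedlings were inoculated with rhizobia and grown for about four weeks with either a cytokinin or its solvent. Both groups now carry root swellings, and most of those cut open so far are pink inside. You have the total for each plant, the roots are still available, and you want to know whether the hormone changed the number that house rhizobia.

The usual approach is to count pink centres, but cytokinin can induce chickpea pseudonodules that turn pink at maturity without containing rhizobia. Including them inflates the treated count, which can hide inhibition or suggest stimulation. Peripheral vascular bundles occur in both structures, so these cannot separate them either.

To fix this, score the cells, including those in pink specimens. Cut central 100 micrometre vibratome sections in 3% agarose and stain with 0.05% toluidine blue at pH 4.4. Adjust the staining time using inoculated solvent-treated roots as the positive reference and uninoculated cytokinin-treated roots as the negative. Keep uninoculated solvent controls to reveal contamination.

Large central cells with dark purple contents mean infection. Several sections showing only smaller cells with unstained interiors mean no infection, however dark the walls. Record decayed specimens as unscorable. If there are too many structures, sample randomly within each plant and multiply its total by its infected fraction.

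Evidence for pink pseudonodules is limited to qualitative observations in chickpea, so check colour against sections in your own system before relying on it.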